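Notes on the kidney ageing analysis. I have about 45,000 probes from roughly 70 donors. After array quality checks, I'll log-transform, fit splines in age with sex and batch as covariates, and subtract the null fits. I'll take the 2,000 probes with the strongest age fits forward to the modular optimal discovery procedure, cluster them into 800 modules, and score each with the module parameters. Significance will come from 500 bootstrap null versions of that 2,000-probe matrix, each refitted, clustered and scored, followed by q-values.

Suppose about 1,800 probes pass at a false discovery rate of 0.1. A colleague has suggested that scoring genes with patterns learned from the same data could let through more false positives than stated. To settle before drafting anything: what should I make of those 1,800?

Let's start with your colleague's concern. With 800 modules for 2,000 probes, we average 2.5 probes per module, so each probe helps build the pattern that scores it. That raises scores, but we also refit and recluster every bootstrap matrix, so null probes get much the same advantage. This reuse should therefore largely cancel.

Now let's look for a step that the real data go through and the nulls don't. We picked the best 2,000 of 45,000 probes, the top 4.4%, for their age fits. Bootstrapping only that matrix generates ordinary null probes that never had to win this competition.

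How big is the mismatch? Suppose age does nothing at all. We would still expect about 2,000 probes with ordinary p-values below 0.044, and those are the ones we would keep. Among 2,000 unselected null probes, only about 90 would look that good. Our calculation would estimate a false discovery rate of roughly 90 in 2,000, when the truth is 100%. The modular statistic won't rank probes identically, but it rewards the same strong fits. The q-value step makes matters worse, because with few large p-values left it will underestimate the null proportion. Pure noise could therefore pass most or all of our list.

So we can't report the 1,800 as discoveries at a false discovery rate of 0.1. Many may be real, but this count can't tell us how many, and the cause is the preselection. Before drafting, we should run the procedure on all 45,000 probes, filtering only on something blind to age, such as overall intensity. If we must keep the screen, we should bootstrap the full matrix, reselect the top 2,000 each time before clustering and scoring, and estimate false discoveries from those null counts. We should expect a shorter list, possibly much shorter.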